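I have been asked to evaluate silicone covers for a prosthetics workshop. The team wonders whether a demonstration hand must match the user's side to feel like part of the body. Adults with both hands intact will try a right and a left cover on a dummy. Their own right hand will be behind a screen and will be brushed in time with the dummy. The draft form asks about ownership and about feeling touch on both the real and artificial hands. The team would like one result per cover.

My first thought is to average the form, but I need to consider what each question would contribute. With a visible real hand beside a rubber one, a wrong-sided model lowers ownership while touch on both hands is still rated highly. Averaging can then hide the side difference. That dilution hasn't been established with the brushed hand screened off, as ours will be, but separate scoring costs me nothing, so I'll use it.

I'll word the main item as "The silicone hand felt like my own", which applies equally to either cover. Both dummies will occupy the same spot near the brushed hand, well away from where the unbrushed left hand is felt to be, since a left dummy there could feel owned. I'll counterbalance the order.

For each person I'll subtract left-cover ownership from right-cover ownership and test those differences against zero. Touch will have its own table. The single result I give the workshop for each cover will be its ownership rating, and I'll recommend matching sides if that comparison favours the right cover.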